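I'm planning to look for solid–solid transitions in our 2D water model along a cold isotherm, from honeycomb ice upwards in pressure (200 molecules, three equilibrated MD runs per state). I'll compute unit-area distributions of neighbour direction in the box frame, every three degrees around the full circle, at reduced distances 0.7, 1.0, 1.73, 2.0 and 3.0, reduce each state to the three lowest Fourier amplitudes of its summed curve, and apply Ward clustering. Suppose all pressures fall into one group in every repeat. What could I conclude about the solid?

The main question is whether the three retained amplitudes can differ between phases. Sampling every three degrees gives 120 bins and resolves harmonics up to about 60, so resolution is ample. The loss comes at truncation. Unit-area normalisation fixes harmonic zero. Every pair contributes opposite directions, so harmonics one and three vanish. Harmonic two survives only with net twofold anisotropy, and cancels for honeycomb, triangular and square lattices.

Honeycomb and triangular order first appear at harmonic six, and square order at four, with normalised amplitudes that can approach one in a single shell. Against this, harmonic two carries only noise, roughly 0.06 or less per snapshot for about 300 bonds, and smaller after averaging. A strained or rhombic phase could register, but a complete honeycomb-to-square transformation need not. Repeats would reproduce the same blindness.

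Summing shells loses further information: honeycomb neighbours at 1.0 and 1.73 lie 30 degrees apart, so their sixth harmonics oppose each other.

A single group would therefore suggest only that no pressure develops appreciable twofold anisotropy. It would not show that the solid remains one phase. Keep the shells separate, retain harmonics through at least twelve, and add coordination numbers and radial distributions to distinguish honeycomb from triangular packing. Then check candidate boundaries against density and enthalpy jumps along the isotherm.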